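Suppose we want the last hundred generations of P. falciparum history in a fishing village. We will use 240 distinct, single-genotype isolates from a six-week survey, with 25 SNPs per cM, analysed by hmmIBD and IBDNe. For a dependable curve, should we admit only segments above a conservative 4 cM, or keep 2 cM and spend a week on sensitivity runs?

Phasing error is the customary worry, but each isolate contains just one haploid genotype. More important is that a brief, local collection tends to include immediate kin. Their heavy sharing can distort a reconstructed history far from the present, and a filter that discards weak signals leaves such strong ones untouched.

Here the kin are sibling parasites, whose long segments easily clear 4 cM. Simulations show that segments younger than 1.5 generations can produce part of a dip about 20 generations ago, however accurate the caller. The stricter cutoff could therefore preserve a false bottleneck while widening intervals or depressing older estimates.

Take the second course. Because findings vary between laboratories, simulate a smooth history with matching sample size, recombination and markers, and see whether deleting the young segments reduces any dip. Field segments cannot be aged, so divide each pair's total IBD by the map length and prune at several thresholds, such as 0.5, 0.35 and 0.25. Calibrate this unvalidated proxy in the simulations, and report any dip as a possible artifact of relatives.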